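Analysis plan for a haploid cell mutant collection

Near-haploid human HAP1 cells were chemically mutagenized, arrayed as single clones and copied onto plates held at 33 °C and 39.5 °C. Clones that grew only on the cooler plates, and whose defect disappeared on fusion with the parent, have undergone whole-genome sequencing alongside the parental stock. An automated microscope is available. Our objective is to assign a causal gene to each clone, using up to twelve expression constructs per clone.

Failure to grow in the heat can reflect either a heat-labile protein or the total absence of a protein needed only at high temperature. The customary filter for missense changes in essential genes works against the second class twice: it deletes truncating alleles, then demotes the remaining ones using fitness data gathered at 37 °C. Our analysis will preserve both classes.

1. We will image DNA, tubulin and actin after roughly 24 hours at each temperature and record the stage at which each clone fails.

2. We will retain hemizygous or homozygous variants not found in the parent. Nonsense, frameshift and canonical splice changes will qualify wherever they lie in the gene, as will missense changes and in-frame indels. No gene will lose rank for being dispensable at 37 °C.

3. The main ranking criterion will be agreement between gene function and the imaged defect. Adjacent processes will count, because one gene can produce different appearances in different clones. For nonspecific arrests, annotation will receive less weight.

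4. Genes mutated in independent clones will move up. Having paralogs will not exclude a gene, and normal protein abundance, localization or standard assay activity will not clear a missense allele.

5. The best functional matches from both classes will be tested first. Remaining constructs will be shared between conserved missense changes in essential genes and truncating or damaging changes regardless of essentiality.

6. Assignment will require recovery of growth and morphology with wild-type cDNA but not mutant cDNA. We will also blot for the protein at 33 °C.

7. Each assigned gene will be knocked out in the parent. Clones will be recovered at 33 °C and compared at 33, 37 and 39.5 °C. A heat-sensitive knockout rescued by re-expression will establish that the requirement itself depends on temperature.

Evidence for such nulls in mammalian cells is narrow, and their frequency and temperature threshold in HAP1 cannot be assumed. The final step tests the mechanism directly.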